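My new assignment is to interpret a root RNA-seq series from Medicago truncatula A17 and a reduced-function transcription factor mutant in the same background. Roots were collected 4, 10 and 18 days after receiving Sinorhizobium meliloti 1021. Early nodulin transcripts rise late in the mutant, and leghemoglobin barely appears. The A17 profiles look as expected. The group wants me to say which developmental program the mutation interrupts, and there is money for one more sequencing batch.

Every inoculated library comes from roots given 1021, which is a suboptimal symbiont for A17. That matters with a weak allele, because a poor partner can make development seem to break down earlier than it would with a good one. Ordinary A17 profiles don't exclude this. Low leghemoglobin might simply reflect nodules that started late, and deeper sequencing would leave me with the same ambiguity.

I should spend the remaining batch on both genotypes with both 1021 and S. medicae WSM419, a highly compatible partner. I'll grow all four combinations together, equalize inoculum density and keep the three harvest dates. Before freezing roots, I'll count primordia and white and pink nodules so that I can relate expression to anatomy.

At each date I'll fit expression against genotype, strain and their interaction. The interaction asks whether the mutant's departure from A17 depends on its partner. If early markers recover with WSM419, their delay is strain-dependent, and I can look for a maturation defect behind it. Only deficits common to both inocula will go down as features of the allele under these conditions.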